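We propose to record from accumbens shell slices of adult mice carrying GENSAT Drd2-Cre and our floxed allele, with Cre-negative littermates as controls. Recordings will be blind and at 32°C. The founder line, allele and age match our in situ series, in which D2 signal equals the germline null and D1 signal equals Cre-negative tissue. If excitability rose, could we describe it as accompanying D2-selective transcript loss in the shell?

Reviewer's comment: The claim names a cell type on the strength of a promoter. That can fail when a driver is used where its reach was never surveyed, since additional populations may be altered unnoticed. GENSAT Drd1-Cre, for example, can deplete a floxed transcript in most shell D2 neurons, perhaps through developmental recombination.

This proposal, however, uses Drd2-Cre, which can be selective in the shell, and its reach is known for this very allele, line and age. The spared cells are referenced to Cre-negative animals and the targeted cells to a null. Any substantial D1 loss arising earlier in life would show in that comparison.

The proposed wording would be justified. Proceed with the littermate recordings as written.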